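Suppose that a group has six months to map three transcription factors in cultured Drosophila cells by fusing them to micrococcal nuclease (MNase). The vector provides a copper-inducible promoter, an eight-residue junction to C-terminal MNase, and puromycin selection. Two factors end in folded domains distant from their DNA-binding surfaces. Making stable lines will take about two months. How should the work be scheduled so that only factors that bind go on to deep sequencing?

The schedule hinges on a pass-or-fail decision made through an indirect signal. Such gates reject good candidates when producing the signal is harder than doing the job. In fly ovaries, a genetic driver can silence genes in cells where its fluorescent reporter is invisible, probably because glowing takes more activity.

To pass this gate, a bound factor must also position MNase on DNA. The two with distant termini might fail and be abandoned, or cost another two months to remake. That is only a suspicion in fly cells. In budding yeast, however, eight-residue linkers can prevent cleavage, probably by restricting reach, and do not dependably refine the map.

Spend the first weeks inserting 3×FLAG to make a linker of about 33 residues. Where orientation is wanted, build fusions at the DNA-proximal end concurrently. Reserve month three for checking cleavage at known sites, pairing any short construct with its long counterpart. Start with 30-second digestions for calling sites and orientation, and leave time to corroborate late, poor-motif peaks by another technique.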